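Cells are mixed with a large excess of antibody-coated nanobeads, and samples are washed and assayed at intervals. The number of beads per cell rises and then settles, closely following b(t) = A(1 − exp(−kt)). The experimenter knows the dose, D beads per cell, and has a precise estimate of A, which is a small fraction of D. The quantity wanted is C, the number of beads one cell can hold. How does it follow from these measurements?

Setting C = A can miss half the capacity or more. Suppose, as a plausible but unproven model, that only a fraction f of beads bind well. Binding ends when either those beads or the spaces run out, so A ≈ min(fD, C). With small f, the curve can flatten while most beads are free and space remains. Waiting supplies nothing, whereas each fresh dose supplies another fD, giving about min(nfD, C) after n rounds. Therefore, pellet the cells, replace the suspension with fresh beads, and repeat until loading stops rising. That level estimates C.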